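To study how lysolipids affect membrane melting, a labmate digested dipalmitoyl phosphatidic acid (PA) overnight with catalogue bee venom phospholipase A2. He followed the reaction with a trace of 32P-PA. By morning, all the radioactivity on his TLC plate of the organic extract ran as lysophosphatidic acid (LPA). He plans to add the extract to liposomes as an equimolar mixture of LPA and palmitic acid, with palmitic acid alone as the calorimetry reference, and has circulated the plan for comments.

The equimolar composition has not been shown. His plate reports only lipids that still carry phosphorus. Commercial bee venom enzyme can take some LPA on to monoglyceride, probably because it contains a phosphatase. Any monopalmitin formed would enter his liposomes unseen and could alter their melting, and the palmitic acid reference would not correct for it.

He should develop some extract in hexane/diethyl ether/acetic acid (60:40:1) alongside monoglyceride, diglyceride and fatty acid standards, then spray with primuline. A separate plate is needed because phospholipid solvents push these lipids together near the front.

No typical extent is known for this reaction, so he should measure it in a small repeat digest. After clearing LPA from the aqueous layer with butanol, he can count the remaining phosphate, subtract an enzyme-free blank and divide by the input. If that fraction is f, and all the PA went through LPA, the ratio of LPA to monopalmitin to palmitic acid is (1 − f):f:1 before extraction losses. If monopalmitin is appreciable, he should isolate the LPA by preparative TLC, restain it and assay its phosphate before making liposomes.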